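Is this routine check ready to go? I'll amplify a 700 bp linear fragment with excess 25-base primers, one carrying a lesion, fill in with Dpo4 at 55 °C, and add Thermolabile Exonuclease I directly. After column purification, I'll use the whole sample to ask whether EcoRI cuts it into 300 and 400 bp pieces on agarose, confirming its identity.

You might worry that the lesion will block EcoRI, but it lies within a primer, hundreds of bases from the site.

Your mixture does stay reactive during digestion, and such samples change as they wait, much as white cells keep dying in refrigerated cattle blood. At 37 °C, Dpo4 can extend leftover primers into dimers that survive Exonuclease I. For pure template, you would first remove polymerase and dNTPs, unless primers were undetectable.

To mislead you, though, those dimers would have to mimic or hide your fragments. Two 25-base primers give a dimer under 50 bp, far below either, and none of this sample goes on to another experiment.

Go ahead with 0.5 µl of exonuclease per 100 µl for 4 minutes at 37 °C. Keep it on ice while the block warms, give it 1 minute at 80 °C, then purify, cut and look for your two bands.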